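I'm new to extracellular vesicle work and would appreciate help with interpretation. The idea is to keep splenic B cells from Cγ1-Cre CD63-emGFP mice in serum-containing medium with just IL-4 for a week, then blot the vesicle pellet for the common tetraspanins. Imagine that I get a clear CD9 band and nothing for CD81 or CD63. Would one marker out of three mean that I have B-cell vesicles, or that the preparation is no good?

That result alone would establish neither. It is the expected pattern for these cells with IL-4 only, whereas lipopolysaccharide (LPS) plus IL-4 makes all three markers strong. The two absences are no reason to discard your material. However, CD9 might come from serum or debris, so you need something to read it against.

Set up your culture, an LPS plus IL-4 culture and medium with no cells, all containing 10% exosome-depleted serum. After seven days, clear each and spin for 70 minutes at 118,000 × g and 4 °C. Blot 10 µg of each vesicle sample without reducing agent, alongside blank from as much medium as went into your IL-4-only lane. Probe for all three proteins.

If a marker is missing from the LPS plus IL-4 lane too, check the antibody and, for CD63, the reporter genotype. If the blank has about as much CD9 as your sample, that band cannot qualify it. If your sample has clearly more, keep the preparation and use CD9 with a blank from then on.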